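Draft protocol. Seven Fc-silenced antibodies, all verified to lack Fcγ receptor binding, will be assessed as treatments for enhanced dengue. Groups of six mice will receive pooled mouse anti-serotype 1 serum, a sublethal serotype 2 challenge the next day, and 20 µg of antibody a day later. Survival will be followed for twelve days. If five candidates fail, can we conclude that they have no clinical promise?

Comments. The obvious fear, that the treatments themselves enhance infection, is answered by their lack of receptor binding.

Less obviously, a substitute supplies the very thing that treatment must overcome. Failure against a substitute may reflect properties that the real target lacks. These candidates probably work partly by outcompeting enhancing antibodies, and the mouse pool has a different repertoire from a patient's. The evidence is thin, but candidates that fail against mouse serum can protect against human serum, so you could be discarding useful drugs. Before rejecting any:

1. Obtain sera from at least two people convalescing from primary dengue of a serotype other than 2.
2. Measure suppression of each serum's peak enhancement on K562 cells. Across epitopes, this tracks protection better than neutralization or avidity.
3. Pilot each serum in mice, since doses don't transfer.
4. Test all seven, with nonbinding, known protective and nonimmune-serum controls.
5. Eliminate on the human-serum results, keeping the mouse pool for ranking.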